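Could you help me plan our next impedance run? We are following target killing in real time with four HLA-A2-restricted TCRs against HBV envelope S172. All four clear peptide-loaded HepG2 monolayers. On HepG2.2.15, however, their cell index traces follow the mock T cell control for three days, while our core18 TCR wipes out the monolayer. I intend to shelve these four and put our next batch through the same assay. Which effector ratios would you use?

Keep those four, and rerun them on targets that differ in both envelope level and cell background. Beside HepG2.2.15, plate high-envelope HepG2-SML and HLA-A2-expressing HeLa transfected with full-length, epitope-matched S. Include antigen-negative HepG2 and HeLa-A2, and give the next batch this panel from the outset.

An S172 TCR can ignore HepG2.2.15 and still kill infected liver cells. Scarce envelope combined with modest avidity may explain this, and the cell background may contribute, though the evidence is thin. Your controls cannot expose the problem, because loaded peptide skips processing and core18 is a different epitope.

Titrate from 1:1 to 1:50 effectors to targets, counting only TCR-positive cells. Follow the hepatoma wells for 72 hours, compare each line with its own mock T cell trace, and measure supernatant IFN-γ too.

Trust a negative trace only on a line where some S172 TCR responds antigen-specifically. Discard candidates that miss those validated targets or attack antigen-negative cells. Then confirm your finalists on infected HLA-A2-expressing HepaRG, since HeLa shows only that the epitope can be processed.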